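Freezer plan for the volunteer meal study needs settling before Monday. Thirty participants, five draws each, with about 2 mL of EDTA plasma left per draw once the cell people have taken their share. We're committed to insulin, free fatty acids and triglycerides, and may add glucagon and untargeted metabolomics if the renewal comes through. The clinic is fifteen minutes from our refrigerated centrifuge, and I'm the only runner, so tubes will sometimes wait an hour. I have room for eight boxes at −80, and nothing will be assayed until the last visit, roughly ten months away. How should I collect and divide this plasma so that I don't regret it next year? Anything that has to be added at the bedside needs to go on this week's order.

Collect your plasma in its own EDTA tube, chill it at the bedside and freeze it in single-use aliquots. The warm hour is a bigger risk than ten months at −80, because lipolysis raises free fatty acids, glucagon degrades and cells keep metabolising. The cell team will probably want room temperature blood, so ask to split the same total volume at the draw.

1. Order 2 mL BD P800 tubes this week for glucagon, plus 3 mL EDTA tubes, about 170 of each. EDTA with aprotinin, around 500 KIU per mL of blood, is a cheaper alternative. Keep inhibitors out of the metabolomics plasma. If you can only have one tube, choose plain chilled EDTA and check that your glucagon kit accepts it.

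2. Put both tubes straight into ice water. Flush cannulas with saline and draw a discard first, since heparin releases lipases that inflate free fatty acids.

3. Spin at 1,500 to 2,000 g for 10 minutes at 4 °C. Aim for a consistent delay, within an hour, so that baseline samples don't always wait longest. Log draw, spin and freeze times, plus haemolysis.

4. Transfer the plasma clear of the buffy coat and mix before dividing, because chylomicrons float.

5. Freeze five screw-cap aliquots: 250 µL for insulin, 250 µL for both lipid assays, 250 µL for metabolomics, the remaining plain plasma as a spare, and the inhibitor plasma for glucagon.

That makes 750 tubes, so order eight 100-place boxes, checking that they fit your racks, along with cryogenic labels. With 81-place boxes, combine the insulin and lipid aliquots to give 600 tubes. Box by assay so that retrieving one set doesn't warm the rest.

Before the first visit, compare post-meal blood spun immediately with blood held on ice for an hour. If free fatty acids rise, borrow a centrifuge for the clinic. Next year, measure them on the first thaw and keep each participant's five samples on one plate, with a pooled control.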